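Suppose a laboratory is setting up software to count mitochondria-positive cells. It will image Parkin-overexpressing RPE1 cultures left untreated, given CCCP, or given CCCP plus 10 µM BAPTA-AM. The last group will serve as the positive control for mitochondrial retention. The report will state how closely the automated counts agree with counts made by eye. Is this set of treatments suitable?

The treatments are suitable. At 10 µM, BAPTA-AM markedly reduces general autophagic flux in these cells, which matters when someone reads blocked clearance as a mitophagy-specific need for Ca²⁺. Here the compound only supplies cells that keep their mitochondria after CCCP. The software must recognise those cells whatever the reason for retention, and the report makes no claim about mechanism. A strong block is useful for this purpose, so there is no need for a lower dose or a flux assay. Keep 10 µM and compare the automated and manual counts as planned.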